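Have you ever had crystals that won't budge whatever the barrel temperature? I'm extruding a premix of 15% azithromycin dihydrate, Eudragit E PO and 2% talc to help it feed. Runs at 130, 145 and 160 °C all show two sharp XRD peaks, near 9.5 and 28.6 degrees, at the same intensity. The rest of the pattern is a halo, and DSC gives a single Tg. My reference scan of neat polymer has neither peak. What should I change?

Those two peaks are almost certainly your talc, so you probably don't need to change the formulation. With copper radiation, talc gives strong basal reflections near 9.5 and 28.6 degrees. It neither melts nor dissolves in the polymer, which is why the intensity stays constant, and your neat polymer reference had none in it. Even 2% shows clearly because the platelets align during extrusion and sample preparation.

To confirm, scan your talc and a blank of Eudragit E PO with 2% talc, ideally extruded and mounted the same way. You may also see a weaker talc peak near 19 degrees. Overlay the unprocessed premix too, since azithromycin dihydrate has a strong reflection just under 10 degrees, close to the first talc peak. Residual drug would bring its other peaks with it and should diminish as the temperature rises.

The halo and single Tg are consistent with an amorphous dispersion at all three temperatures. I'd use 130 °C, provided torque is comfortable, and check assay and related substances by HPLC, as the extra heat only adds degradation risk. Keep the talc blank as your stability baseline so that new peaks stand out. Talc is also birefringent, so if you want to look for trace drug crystals by polarized microscopy, make a small hand-fed batch without it.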